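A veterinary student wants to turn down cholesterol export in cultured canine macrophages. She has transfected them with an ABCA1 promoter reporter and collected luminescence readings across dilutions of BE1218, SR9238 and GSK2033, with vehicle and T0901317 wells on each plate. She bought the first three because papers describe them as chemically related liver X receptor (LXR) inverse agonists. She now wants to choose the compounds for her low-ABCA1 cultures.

**1. Can she assume that all three lower ABCA1?**

No. Close analogues can favour different receptor-coregulator complexes, whatever their published label. In astrocytoma cells, BE1218 can partially activate an ABCA1 reporter that GSK2033 and SR9238 suppress. This evidence is narrow and conflicts with earlier descriptions of BE1218, so canine macrophages need their own classification.

**2. How should she choose from her readings?**

She should calculate 100 × (compound − vehicle)/(T0901317 maximum − vehicle) and keep the sign. A plateau near 100 marks a full agonist, a lower positive plateau marks a partial agonist, and negative values mark a suppressor. Only compounds that fall below zero by more than replicate error at her working concentration, initially 1 µM or less, qualify. She should then check endogenous ABCA1 transcripts and viability.

**3. Which biochemical assay would support her choice?**

She can measure recruitment of the coactivator SRC1 to LXRβ by TR-FRET. A suppressor should recruit little and oppose an added agonist. Corepressor assays alone can mislead, because SR9238 displaces corepressors yet suppresses transcription.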